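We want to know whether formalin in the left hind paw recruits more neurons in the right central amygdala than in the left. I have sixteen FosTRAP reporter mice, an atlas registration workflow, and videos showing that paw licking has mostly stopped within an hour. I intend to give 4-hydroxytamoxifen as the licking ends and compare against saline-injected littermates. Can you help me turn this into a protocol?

Make one major change: give 4-hydroxytamoxifen five hours after the paw injection. Restraint and puncture induce CreER too, and dosing as licking ends would mix those cells into both hemispheres' counts. Saline littermates can reveal this contamination but cannot identify the cells responsible. Their labeling tends to stay elevated at two hours and settle by five, whereas formalin keeps the amygdala active after licking stops.

1. Habituate for five days, house singly from three days before labeling through the day after, and inject without general anesthesia.
2. Verify the delay, since support for it is limited. Run both treatments at two and five hours, plus a drug-only baseline, and choose the delay with near-baseline saline and strong formalin labeling. Budget extra mice for this.
3. Use 50 mg/kg intraperitoneally in fresh aqueous vehicle. Oil would require rechecking the timing.
4. Count each side and subdivision at matched rostrocaudal levels.
5. Divide densities by primary visual cortex density, provided treatment leaves it unchanged, and compare groups with mice as replicates.

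Your map may omit neurons active only during acute pain.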